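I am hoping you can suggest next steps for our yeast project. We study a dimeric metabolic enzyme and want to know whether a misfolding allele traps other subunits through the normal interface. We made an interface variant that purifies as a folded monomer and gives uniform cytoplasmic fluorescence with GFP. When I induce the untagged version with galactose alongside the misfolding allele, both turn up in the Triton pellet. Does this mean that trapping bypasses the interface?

You first need a strain expressing only the interface variant, because it may sediment unaided. Human SOD1 shows how this can happen. Its F50E/G51E monomer is nearly native when purified and looks soluble as a fluorescent fusion, yet untagged it pellets much like the ALS mutant A4V after 48 hours of overexpression in HEK293FT cells. Neither your purification nor your GFP images can therefore vouch for the construct. Lost dimer stabilization is only a plausible explanation, and your enzyme may behave differently, so measure it.

Induce the untagged variant to the same level for the same time, and use the same Triton extraction. Run wild-type enzyme and the misfolding allele separately as low and high standards. For each, divide the pellet signal by the supernatant signal.

If the variant resembles wild type, its movement into the pellet on co-expression is informative. If it is already high, compare ratios with and without the misfolding allele at early and late harvests, without treating the background as fixed. Then seek separate evidence of association, such as shared inclusions that persist when you exchange fluorescent tags.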